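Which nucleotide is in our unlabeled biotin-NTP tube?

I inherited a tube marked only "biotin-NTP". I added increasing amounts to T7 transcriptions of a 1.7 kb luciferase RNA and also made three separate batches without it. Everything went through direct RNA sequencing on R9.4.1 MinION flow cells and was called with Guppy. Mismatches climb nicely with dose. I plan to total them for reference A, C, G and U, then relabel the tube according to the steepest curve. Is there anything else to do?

Best answer: Those curves show dose response, but U can climb fastest even if your tube holds biotin-CTP. Uridine is already the least reliable call with this pore and caller. The pore senses about five bases together, so a modified C may upset nearby U calls, although that explanation is untested. Subtracting a pooled blank won't help, because the increase itself lands on U.

Work position by position instead. Calculate mismatches / (matches + mismatches) at each site, then subtract that site's mean rate in your three plain batches. Use the scatter among those batches to choose a noise threshold and minimum coverage. Rank the differences and count reference bases in the highest and lowest 5%, about 85 sites each. Your candidate is the base enriched at the top relative to both the bottom and the whole transcript.

The enrichment should survive other cutoffs and vanish when you compare plain batches with each other. Look for support from indels and longer dwell times around that base. Validation is thin, so run known biotin-CTP on your template before relabeling.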